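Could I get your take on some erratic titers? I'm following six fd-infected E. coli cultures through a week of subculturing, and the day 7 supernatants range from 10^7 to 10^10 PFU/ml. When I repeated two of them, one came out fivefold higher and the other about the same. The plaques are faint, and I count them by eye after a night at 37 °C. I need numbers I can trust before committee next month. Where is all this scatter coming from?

My bet is that most of the thousandfold spread is real, with assay noise on top. A fivefold repeat error can't explain three logs, and fd cultures can diverge as cured, resistant or low-producing cells outgrow the productive ones.

I'd tighten the assay in this order:

- Faint plaques are easily missed. Use a fresh mid-log F+ indicator grown at 37 °C, a measured 3 ml of 0.6% top agar, and oblique light against a dark background. Count coded photographs of plates with 30 to 300 plaques.
- Dilution errors compound, so use 100 µl into 900 µl, mixing and changing tips at every step.
- Leftover cells keep making phage, which could explain the higher repeat. Spin and filter promptly, and harvest at a fixed time, recording the OD.

Then titer all six on one day with three independent dilution series each, alongside an aliquoted reference stock. Replicates should agree within about twofold. If they do and the cultures still differ, the spread is biological, and testing 20 colonies per culture for phage release will show whether producers are disappearing. If plaques remain unreadable, use qPCR on DNase-treated supernatants, reported as genomes per ml.

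For committee, plot each culture separately on a log scale with its replicates, including earlier days if you saved them.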